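# Native upstream sequence can rescue a small ORF that gives no detectable protein when cloned alone

To express a microprotein from a small open reading frame (ORF) inside a larger gene, the obvious design keeps only the ORF and its Kozak context, discarding repressive upstream AUGs. For the 50-codon human SEP53BP1 ORF in CMV-driven pcDNA3, this gives abundant mRNA but no detectable protein in transiently transfected HEK293T cells. Restoring roughly 400 nucleotides of native leader gives a band, despite adding an upstream ORF and a competing AUG.

The gain depends on the native sequence itself and does not require upstream translation. Progressive 5′ deletions lower yield stepwise, and an unrelated AUG-free leader of similar length and equal GC content gives no gain.

How the sequence acts isn't established. It may help scanning ribosomes recognize the start codon, or it may increase the supply of translatable mRNA. The AUG-free native leader lowers the product of a downstream AUG, but the unrelated leader appears to do this too without raising yield, so don't assume that reducing leaky scanning will rescue expression.

The benefit isn't established for other ORFs, cell lines, vectors, stable expression or the endogenous transcript. A minimal construct that already expresses well can stay as it is.

1. For yield from a plasmid, use the full native leader with its upstream AUGs mutated. For SEP53BP1, take the V3 transcript's leader and mutate both AUGs to GCG. This beats the bare ORF and the short vector, intact native, unrelated and truncated leaders. Start with this design for similar ORFs.

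2. Keep 3′ ends identical when comparing leaders. With a 3′ extension that tags the overlapping reading frame, the bare clone's roughly 70-nucleotide vector leader gives low but detectable microprotein, and the intact native leader does no better.

3. Judge constructs in cells with your intended delivery method. The AUG-free native leader's advantage shrinks with transfected capped, polyadenylated mRNA, although the bare ORF still gives almost no protein. The advantage reverses in HEK293T extracts, where truncated leaders give much more protein. Even the bare ORF works in cell-free translation, so use a short leader there and treat the product as a size marker.

4. For a new ORF, run the bare construct and an empty vector beside the AUG-free native-leader version, measuring both protein and mRNA. Confirm the band by mutating the microprotein's start codon.

Before concluding that an undetected microprotein is unstable or untranslated, express it behind its native leader with the upstream AUGs mutated.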